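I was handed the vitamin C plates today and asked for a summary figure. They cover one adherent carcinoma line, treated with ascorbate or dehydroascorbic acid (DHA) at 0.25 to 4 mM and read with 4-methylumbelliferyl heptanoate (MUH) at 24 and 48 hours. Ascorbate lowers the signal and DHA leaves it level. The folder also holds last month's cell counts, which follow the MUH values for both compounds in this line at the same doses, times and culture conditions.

My first question is whether I can believe the level DHA curve. MUH measures esterase activity across the whole well, and it can mislead when a treatment breaks the link between that activity and cell number. DHA can do this in glioblastoma cells. If fluorescence were all I had, or if it had been checked only with ascorbate, I would want sulforhodamine B staining of the same wells or direct counts.

But the counts in this folder include DHA itself, in our line, across the doses and times I am plotting. They agree with MUH, so the link holds here and I have no reason to add a stain.

I will analyze the plates as usual. For each one, I will calculate 100 × (treated − blank) / (untreated − blank) and plot the means and their spread against dose. The legend will say that ascorbate reduced viability and that DHA had no detectable effect up to 4 mM over 48 hours in this line. I will cite the counts in the methods.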